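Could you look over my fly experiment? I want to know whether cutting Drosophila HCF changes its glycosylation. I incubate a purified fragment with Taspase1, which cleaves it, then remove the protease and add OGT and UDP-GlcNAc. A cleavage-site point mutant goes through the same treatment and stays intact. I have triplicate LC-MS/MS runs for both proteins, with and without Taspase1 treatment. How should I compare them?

Your data come from two successive reactions, in which Taspase1 determines whether the fragment is cut and OGT then glycosylates what it receives. Cleavage-site mutants can mislead when one enzyme does both jobs, as OGT does on human HCF-1. There the mutated site binds the enzyme more tightly and probably keeps it from nearby targets. Your site belongs to a separate protease, which is gone before glycosylation starts, so your point mutant is the right control.

Choose a peptide that is identical in both proteins and does not span the cut. In each run, divide the signal of each glycoform by the sum of all forms of that peptide, counting the unmodified form. Then compare treated with untreated samples for each protein, using your triplicates to judge the scatter.

The two untreated proteins should agree, showing that the substitution itself is neutral. If treatment shifts the wild type but leaves the mutant unchanged, conclude that cleavage affects glycosylation. If neither shifts, cleavage has no detectable effect on that peptide.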